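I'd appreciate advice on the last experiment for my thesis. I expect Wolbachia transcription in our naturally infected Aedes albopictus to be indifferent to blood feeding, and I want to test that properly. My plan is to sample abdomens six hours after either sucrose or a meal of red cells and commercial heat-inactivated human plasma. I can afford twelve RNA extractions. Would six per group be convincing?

Comparing sugar with the standard heated meal is the usual design, but it can give you the answer you expect even though Wolbachia responds to blood. At six hours in your species, Wolbachia transcripts rise after a meal containing unheated human plasma and do not rise when the plasma has been heated. Hundreds of host genes also differ between those meals, most being higher without heating.

Spend your twelve extractions on three groups of four. Buy one lot of untreated plasma, put half at 56°C for 30 minutes, and leave the remainder unheated. Make each meal from 500 μL of plasma and 500 μL of a shared preparation of washed red cells. Feed these and sucrose to a single cohort, then pool five abdomens per extraction at six hours.

Measure groEL against RP49. Compare the two blood meals directly, with a confidence interval, as well as comparing each with sucrose. Present them separately in the thesis, and let the unheated group decide whether your prediction about blood feeding holds.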